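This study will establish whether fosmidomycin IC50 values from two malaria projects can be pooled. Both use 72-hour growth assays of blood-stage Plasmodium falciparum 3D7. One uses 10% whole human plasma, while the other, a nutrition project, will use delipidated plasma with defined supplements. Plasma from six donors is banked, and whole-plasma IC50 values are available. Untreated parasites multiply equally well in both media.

**Rationale.** Equal growth cannot justify pooling, because prenol salvage becomes important only when isoprenoid synthesis is blocked. Plasma lipid, probably geranylgeraniol, protects parasites even at 10% plasma. We anticipate roughly threefold lower IC50 values after delipidation, a thinly supported estimate that our pairs will test.

**Design.** Each donation will be split into whole and delipidated portions. The latter will be dialyzed to remove solvent, and its medium will receive 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. Its twofold dilutions will span sixteenfold either side of one third of the whole-plasma IC50, with adjustment until both plateaus appear. Pairs will run together.

**Primary outcome.** We will calculate log[IC50(whole)/IC50(delipidated)] per donor and report the back-transformed mean and confidence interval.

**Controls.** A 5 µM geranylgeraniol arm, dosed higher, will test rescue. A prenol kinase knockout, if obtainable, will be dosed much lower and should show no rescue and little shift. Similar shifts in both lines will prompt a solvent check.

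**Reporting.** Results will remain separate by medium. Neither delipidated plasma nor lipid-rich albumin medium will be labeled salvage-free.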